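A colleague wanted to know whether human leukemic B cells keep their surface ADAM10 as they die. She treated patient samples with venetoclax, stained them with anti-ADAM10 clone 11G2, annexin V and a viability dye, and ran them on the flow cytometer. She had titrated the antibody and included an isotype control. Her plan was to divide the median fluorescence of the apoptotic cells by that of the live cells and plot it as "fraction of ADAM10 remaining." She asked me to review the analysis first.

That plot could show a large loss of protein that is still on the surface. On apoptotic T cells, 11G2 staining can almost vanish even as ADAM10-dependent shedding rises. Exposed phosphatidylserine probably pulls the disintegrin domain, which 11G2 recognizes, too close to the membrane for binding. Her dying B cells expose the same lipid, and neither titration nor isotype subtraction corrects for a hidden epitope.

Above all, she needs a measurement independent of that epitope. I recommended these steps.

1. Sort intact annexin V-positive and annexin V-negative cells, confirming caspase status in aliquots. Label equal numbers on ice with membrane-impermeant biotin, quench, lyse and capture with streptavidin. Immunoblot for mature ADAM10 under denaturing conditions, with no-biotin and cytosolic-protein controls.
2. Choose an antibody against another extracellular epitope. It could also be masked, so validate it against biotinylation and knockout cells.
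3. Stain cold, unfixed cells with that antibody and fixable viability dye, running 11G2 in parallel. Include annexin V in calcium-containing buffer, leaving it out of one tube to check interference. Then fix, permeabilize and stain active caspase-3.
4. Gate on dye-excluding cells. For each antibody, calculate R = (apoptotic signal − apoptotic background) / (live signal − live background).

An 11G2 ratio far below the independent ratio supports masking, while similar decreases support real loss. To test cleavage, she can add 10 µM marimastat from 40 minutes before venetoclax onward, with preserved staining suggesting shedding. Imaging prelabeled ADAM10 tests internalization. CD43 release with and without GI254023X tests activity, though it cannot measure abundance.

Masking is inferred from inhibitor experiments and simplified simulations, and unchanged abundance has not been demonstrated, so she must check her own cells. Until then, her axis should read "11G2 epitope accessibility," and the legend should say that abundance is undetermined.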